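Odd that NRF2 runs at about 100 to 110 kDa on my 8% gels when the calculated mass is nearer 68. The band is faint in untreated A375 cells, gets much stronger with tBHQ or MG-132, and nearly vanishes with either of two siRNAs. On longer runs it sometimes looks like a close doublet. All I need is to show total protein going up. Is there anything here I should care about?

No, that's normal for NRF2. It runs at about 95 to 110 kDa, an anomaly usually attributed to its acidic composition. Induction by tBHQ and MG-132, plus loss with two independent siRNAs, is strong evidence that you have the right band.

The doublet may reflect phosphorylation, but you don't need to resolve that to measure total protein. Provided both bands fade with siRNA, quantify them together using the same box in every lane, and normalise to a total protein stain. Keep the induced lanes unsaturated, and treat fold changes as approximate because the baseline is faint. Label the observed size in your figure and keep an siRNA blot for the supplement.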